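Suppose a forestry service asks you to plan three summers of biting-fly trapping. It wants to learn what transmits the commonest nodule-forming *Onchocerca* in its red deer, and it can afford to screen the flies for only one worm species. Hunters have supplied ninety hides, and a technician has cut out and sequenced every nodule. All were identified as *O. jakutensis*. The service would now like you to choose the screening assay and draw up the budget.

Most of you would order an *O. jakutensis* assay and start pricing traps. You might then spend three summers following the less common worm. When a red deer is skinned, *O. jakutensis* nodules leave with the hide, but *O. flexuosa* nodules mostly stay in the fascia of the back muscles. Those hides could look the same whether *O. flexuosa* was absent or abundant, and sequencing cannot recover what went to the butcher.

So tell the service that one species is confirmed and that the choice of assay must wait. Attend skinning before anything is trimmed, take deer regardless of visible lumps, and pair each hide with its carcass. Search the inner hide, especially the lower back and thighs, and then the carcass fascia from shoulder blades to sacrum and over the thighs. Record where each nodule lay, and identify its worms by morphology and nd5 or cox1 sequencing. Tabulate species against surface, because skinning techniques may differ. Then calculate each species' prevalence, and let that comparison choose your assay.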